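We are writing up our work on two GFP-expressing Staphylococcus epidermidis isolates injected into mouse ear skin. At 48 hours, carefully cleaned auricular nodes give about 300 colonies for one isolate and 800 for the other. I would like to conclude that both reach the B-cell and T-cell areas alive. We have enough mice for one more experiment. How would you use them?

Use them to locate the bacteria. Both counts could come almost entirely from the capsule and clinging lymphatics, however carefully you cleaned.

Split the mice between repeat plating and imaging at 48 hours. Leave the imaging nodes untrimmed. Give them 24 hours each in 4% paraformaldehyde and then 30% sucrose at 4°C, freeze them, and cut 10 µm lengthwise sections at several depths.

Expected sightings equal bacterial load times the fraction imaged, so a tenth of a node containing 300 offers only about 30. Cut generously.

Stain with B220, CD3 and DAPI, then tile complete sections at about 40×. **Assign every intact bacterium to surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone.** Report these tallies and the lymphoid fraction per mouse. Include nonfluorescent-strain controls, and check GFP retention on nonselective plates.

Growth plus bacteria in the lymphocyte zones supports your conclusion for that time point. Growth with only peripheral bacteria shows drainage. The size of this discrepancy is poorly documented across species, so assess each isolate separately.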